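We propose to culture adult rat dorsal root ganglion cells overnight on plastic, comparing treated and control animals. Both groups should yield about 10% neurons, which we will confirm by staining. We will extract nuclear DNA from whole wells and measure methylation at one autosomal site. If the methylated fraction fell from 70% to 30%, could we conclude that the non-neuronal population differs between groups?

This inference uses cell counts to apportion a pooled signal among cells of very different sizes. That can fail when the rarer cells each supply far more signal. In these very cultures, neurons can dominate oxygen consumption and acidification, probably because they are so large. For those readouts, one would wash the neurons out of sister wells and assay the remainder before crediting much to glia.

Your readout, though, counts copies of a nuclear locus. A huge diploid neuron has two, just as a small resting glial cell does. Neurons therefore supply about a tenth of the copies, and even complete loss of their methylation could lower the total by only about ten percentage points. A fall of forty must come mainly from the non-neuronal population. Your conclusion would follow, so go ahead with whole-well extraction as proposed.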